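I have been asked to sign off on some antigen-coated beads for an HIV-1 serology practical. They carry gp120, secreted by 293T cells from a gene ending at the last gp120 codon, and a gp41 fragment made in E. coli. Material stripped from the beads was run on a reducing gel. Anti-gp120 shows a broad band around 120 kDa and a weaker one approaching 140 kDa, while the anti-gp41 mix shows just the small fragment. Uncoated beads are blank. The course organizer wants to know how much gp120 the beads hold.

Patterns like this arise either when one polypeptide carries different loads of sugar or when uncleaved gp160 runs just above gp120. The second explanation matters whenever cells make the whole Env precursor. An anti-gp41 mix can stain free gp41 well and still overlook gp160, so with such a sample I would regard the slower band as probable precursor and test it with an antibody to the membrane-proximal external region.

Could these beads hold any precursor? The mammalian gene stops where gp120 stops, and the gp41 fragment came from bacteria. The two were never part of one chain, so there is no gp160 for the mix to overlook. An extra antibody blot would have nothing to find, and the ordinary reading of differently glycosylated gp120 is the sensible one.

I will run the eluate from a known quantity of beads beside a dilution series of the gp120 stock. Using an unsaturated exposure, I will subtract background, add both bands together and read the total from the standard curve. That amount goes to the organizer.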